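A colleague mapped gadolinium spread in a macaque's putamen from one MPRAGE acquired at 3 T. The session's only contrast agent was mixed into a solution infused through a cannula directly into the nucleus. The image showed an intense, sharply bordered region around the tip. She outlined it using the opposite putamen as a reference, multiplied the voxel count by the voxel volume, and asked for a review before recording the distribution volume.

Establish first how the gadolinium arrived. Hers went directly into tissue, leaving the blood essentially unenhanced and the border obvious, so her MPRAGE measurement is appropriate.

Trouble arises with intravenous contrast after barrier opening, when faint leakage hides on MPRAGE and enhanced vessels mimic it even on FLASH. That situation favors blood-suppressing T1-SPACE turbo spin echo (TR 700 ms, TE about 6.4 ms), although mixed results between labs warrant a local check.

Neither difficulty applies here. She should give the outline its usual three-plane inspection and record the volume.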